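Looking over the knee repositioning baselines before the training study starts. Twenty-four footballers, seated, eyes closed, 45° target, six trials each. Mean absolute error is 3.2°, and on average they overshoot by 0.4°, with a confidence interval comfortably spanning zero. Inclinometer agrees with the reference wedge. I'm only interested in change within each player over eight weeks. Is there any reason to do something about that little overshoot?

No, leave it alone. The 0.4° overshoot is compatible with zero, your inclinometer checks out, and a stable bias cancels in each player's change in signed error.

Keep the starting angle, instructions and inclinometer placement the same at eight weeks, and test before training, since fatigue can worsen repositioning. Retain the signed trial values so you can distinguish a change in bias from improved consistency.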